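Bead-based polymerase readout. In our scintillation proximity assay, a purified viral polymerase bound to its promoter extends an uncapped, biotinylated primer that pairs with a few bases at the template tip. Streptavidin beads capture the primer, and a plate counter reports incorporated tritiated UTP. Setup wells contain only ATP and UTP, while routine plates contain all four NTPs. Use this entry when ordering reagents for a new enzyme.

1. End the primer opposite whichever template base occupies the incoming nucleotide (+1) site. A rigidly held template may make further matches harmful. If its position is unknown, try both two and three matches.
2. Count wells lacking the NTP complementary to +1, wells with it restored, and complete wells. Setup counts alone can mislead, because that NTP probably displaces badly seated primers.
3. Reduce the overlap if adding the NTP drops counts to background.
4. Confirm on a gel, since counts do not show length and the supporting evidence comes from one enzyme.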